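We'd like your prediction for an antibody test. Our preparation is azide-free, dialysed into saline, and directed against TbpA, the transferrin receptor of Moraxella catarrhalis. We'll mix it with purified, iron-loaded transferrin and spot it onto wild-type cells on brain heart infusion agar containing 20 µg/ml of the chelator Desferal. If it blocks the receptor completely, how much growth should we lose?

The usual worry is preservative killing the cells, but yours contains no azide. What concerns me is that you obstruct one path and score only the final outcome, which any parallel path can maintain. The protein Alix offers an example: its fragment holds a viral partner at two sites, so a binding test stays positive with one contact broken.

Your second contact, so to speak, is probably uptake of iron released from transferrin. You may lose no growth, and discard a perfectly good antibody.

At 20 µg/ml, even deleting TbpA leaves growth intact, despite lawn-free agar. First compare that deletion with wild type over 10–50 µg/ml. Test the antibody where only wild type grows, usually 30–50, keeping the deletion alongside. Include both ends, because at 40–50, disrupting an accessory protein can also stop growth.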